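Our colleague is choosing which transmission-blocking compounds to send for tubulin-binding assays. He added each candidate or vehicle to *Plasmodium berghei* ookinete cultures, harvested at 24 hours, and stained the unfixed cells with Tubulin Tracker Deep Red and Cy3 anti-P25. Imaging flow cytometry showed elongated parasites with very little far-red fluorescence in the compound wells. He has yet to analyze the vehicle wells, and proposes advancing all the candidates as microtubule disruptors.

The shortlist is premature, because the vehicle ookinetes will probably be dark too. Intact cells at this stage appear to exclude the probe, even though early zygotes admit it.

He should repeat the assay with partial permeabilization. Prepare PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA for all treatment and staining steps. Declump through a 26-gauge needle, then **apply 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes and wash**. Incubate with antibody and 1:2000 tracker for 45 minutes at room temperature. Transfer to calcium- and magnesium-free Dulbecco's PBS, filter at 40 µm, acquire, and gate by P25 and morphology.

Reports on this remedy are inconsistent, so he should first verify that it reveals peripheral signal in vehicle cells against an unpermeabilized aliquot. Labeling will be incomplete. He should record the labeled fraction in each well and compare patterns among labeled cells. A compound should advance as a disruptor only after fixed-cell immunofluorescence or electron microscopy confirms the defect.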